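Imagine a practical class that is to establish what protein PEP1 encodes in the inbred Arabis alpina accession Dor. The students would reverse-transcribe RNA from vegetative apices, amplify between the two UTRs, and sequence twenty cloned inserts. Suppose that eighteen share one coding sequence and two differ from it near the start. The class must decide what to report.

**1. Do the eighteen identify the main transcript?**
No. Dor has two copies of exon 1, and switching forward primers reverses the majority clone. More colonies cannot remove that bias.

**2. What should the class run next?**
They should amplify the same cDNA separately with the same reverse primer and another forward primer, first trying just upstream of the start codon. Each product needs its own clone tally.

**3. What happens to the two odd clones?**
The students should keep them, compare all the forms with genomic sequence extending about 10 kb upstream, and report both coding sequences with their sources.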